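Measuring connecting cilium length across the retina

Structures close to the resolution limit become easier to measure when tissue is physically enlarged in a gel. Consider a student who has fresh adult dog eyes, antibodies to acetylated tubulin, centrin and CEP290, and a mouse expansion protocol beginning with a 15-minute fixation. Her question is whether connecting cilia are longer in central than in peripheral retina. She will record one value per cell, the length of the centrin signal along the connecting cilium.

Keep the 15-minute fixation for this measurement. Prolonged fixation, meaning 4% paraformaldehyde for 3 hours and then 2% for 24 hours, is warranted in dogs when outer segments are among the structures being examined, because they fragment and swell after a short fix. The student's measurement begins and ends within the connecting cilium. That structure and the basal body are adequately preserved by the ordinary procedure, which runs as follows.

1. Dissect away the cornea, lens and vitreous, and immerse the eyecup in 4% paraformaldehyde for 15 minutes.
2. Collect 5 mm punches at defined central and peripheral positions. Free the neural retina from the pigment epithelium.
3. Incubate each piece overnight at 37°C in an anchoring solution of 1.4% formaldehyde and 2% acrylamide.
4. Allow monomer solution lacking initiators to penetrate for 90 minutes.
5. Set the gel with initiators, first on ice for 45 minutes and then at 37°C for 60 minutes. Record its diameter.
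6. Transfer it to SDS buffer for 90 minutes of denaturation at 95°C.
7. Expand the gel, label it with the three antibodies, and measure its diameter again when fully expanded for imaging.

The ratio of final to initial diameter should be approximately 4.2. A local estimate comes from dividing the acetylated tubulin width of the connecting cilium by 201 nm, which should give approximately 3.8. The reference width is taken from mice and is assumed to hold in dogs. Use one scaling approach throughout and state which it was.

Verify that the axoneme encloses the centrin signal and that CEP290 lies around it. Trace cilia contained completely within the image stack, divide their lengths by the expansion factor, and compare central and peripheral means within each animal. Ragged outer segments may be present in these preparations, but they are no reason to reject an intact connecting cilium.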